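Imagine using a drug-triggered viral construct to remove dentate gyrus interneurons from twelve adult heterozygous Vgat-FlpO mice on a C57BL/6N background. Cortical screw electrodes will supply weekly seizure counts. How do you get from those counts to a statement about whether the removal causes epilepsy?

Each count equals background seizures plus any added by ablation. In affected colonies the first term is substantial, since about half of carriers seize following injection and implantation alone. One count cannot separate two terms, so measure the background with a week of video-EEG, after two recovery weeks and before the trigger. Background can drift, so also follow identically operated, unablated carrier littermates. Subtract their mean change from that of the ablated mice. Whether another design does better is untested. If seizures predate the trigger, interpret any excess only as worsened epilepsy.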